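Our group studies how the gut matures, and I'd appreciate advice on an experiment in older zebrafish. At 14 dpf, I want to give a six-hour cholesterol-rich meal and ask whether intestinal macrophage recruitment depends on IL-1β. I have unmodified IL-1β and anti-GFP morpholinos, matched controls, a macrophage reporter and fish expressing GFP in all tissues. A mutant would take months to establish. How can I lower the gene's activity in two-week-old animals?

The usual first move would be a cell-penetrating conjugate or gavage, since egg injection won't last and morpholinos cross membranes poorly. Before that, try your existing oligo in the water. In larvae soaked from 6 dpf, this partially knocks down gut genes, and the IL-1β oligo prevents myeloid recruitment after a cholesterol meal. Your fish are a week older than those in which this is known to work, so check delivery at your age.

Soak GFP siblings from 12 to 14 dpf in 20 µM anti-GFP or control morpholino, with no fluorescein tag to overlap the GFP. Run a 48-hour set from 6 dpf as a reference. Score intestinal brightness blind, since dimming against the control shows entry of active oligo.

If the older guts dim, place 13 dpf reporter fish in 20 µM IL-1β oligo or matched control for 24 hours, and continue through the meal. Any knockdown should be assumed partial, so persistent recruitment wouldn't prove independence from IL-1β.

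Let the GFP result decide whether you proceed with soaking or pursue another route.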